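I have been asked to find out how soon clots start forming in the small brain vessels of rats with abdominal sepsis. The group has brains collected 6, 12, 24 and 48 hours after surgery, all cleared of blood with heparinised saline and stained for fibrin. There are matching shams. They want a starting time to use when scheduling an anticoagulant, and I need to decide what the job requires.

I should time onset in living, unheparinised rats and shams, watching fluorescent fibrinogen by two-photon microscopy and counting moving aggregates separately from fixed plugs. The first coagula can drift and dissolve, so our heparin and flush would probably remove them and make onset look late. Flushed shams cannot expose that loss. Without a microscope, I will pilot unperfused, immersion-fixed brains against matching shams, counting fibrin-confirmed aggregates. Washout has not been tested directly, so I will also perfuse the imaged rats and check whether their sections miss what I saw.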